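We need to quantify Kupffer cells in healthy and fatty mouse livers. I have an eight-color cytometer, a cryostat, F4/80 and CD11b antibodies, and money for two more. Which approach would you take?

I would count them in frozen sections and buy antibodies to CLEC4F and TIM4. Digestion recovers only a fraction of Kupffer cells, and recovery can differ between healthy and fatty liver, so flow counts can mislead in exactly your comparison.

Together with F4/80, these markers distinguish three populations. Resident Kupffer cells express all three, recently monocyte-derived Kupffer cells express F4/80 and CLEC4F but lack TIM4, and other macrophages express only F4/80. This matters because resident cells are often lost and replaced as fatty liver disease progresses, which F4/80 alone would hide.

Take the same lobe from each mouse, fix thin slices in 4% paraformaldehyde for four to six hours at 4°C, sink them in 30% sucrose, and embed in OCT. Cut at 10 µm, dropping to about minus 25°C if fatty tissue smears. Stain overnight at 4°C, starting around 2 to 5 µg/ml, and add DAPI. The usual F4/80 and TIM4 antibodies are both rat, so plan on direct conjugates, with TIM4 in far red to avoid autofluorescence. If your F4/80 is unconjugated, finish its secondary step and block with rat serum before adding TIM4.

Start with about six mice per group and count nucleated cells blind in ten random 20x fields across three separated sections, treating each mouse as one replicate. Report cells per square millimeter and per 100 hepatocyte nuclei, because swollen hepatocytes lower the density even when no Kupffer cells are lost. Score crown-like clusters separately, and save an adjacent section for Oil Red O.

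Flow is better if you mainly want population proportions or lack a fluorescence microscope. In that case, buy CD45 and TIM4, digest with collagenase IV, and gate live CD45-positive, F4/80-high, CD11b-intermediate singlets before splitting by TIM4. Use counting beads and report cells both per gram and per liver, since fatty livers are heavier.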